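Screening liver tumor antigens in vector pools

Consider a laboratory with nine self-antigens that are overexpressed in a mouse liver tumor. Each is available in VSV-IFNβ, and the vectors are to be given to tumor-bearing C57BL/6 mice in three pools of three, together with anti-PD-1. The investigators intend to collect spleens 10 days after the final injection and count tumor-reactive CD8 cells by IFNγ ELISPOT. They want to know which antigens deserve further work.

Each vector in a pool of three is given at only about one-third of its full dose. At that level, an anti-tumor response can be at background on day 10 and detectable by day 30, because it takes weeks to develop and the smaller dose initially leaves it below detection. It can thus be growing when antiviral kinetics predict contraction, and the proposed harvest could discard a useful antigen.

This behavior is known for one antigen, Lcn2, delivered by VSV-IFNβ to C57BL/6 mice and assayed against liver tumor cells. Given alone at full dose, that vector does produce a detectable response on day 10. The reason for the slow development is unknown, and day 30 need not be the peak.

Run the screen as follows.

1. Allocate mice to harvest dates beforehand, placing the deciding harvest about 30 days after the last dose.
2. Begin treatment early enough for controls to reach that date. Record every death, since sampling only survivors can exaggerate responses.
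3. Give every candidate at the same dose, such as 3 × 10^6 pfu per vector.
4. Include an irrelevant-antigen vector matched for total dose and anti-PD-1 treatment, and a group given anti-PD-1 alone.
5. Incubate purified CD8 cells with the liver tumor cells in a 48-hour IFNγ ELISPOT. Add unstimulated wells for background, and unrelated tumor cells and each candidate's peptides for specificity, since other tumor antigens could contribute under blockade.
6. Calculate net spots per million as (stimulated spots − unstimulated spots) × 10^6 / CD8 cells plated. Retain candidates that exceed vector controls harvested on the same day.
7. Retest the negatives one at a time at 10^7 pfu.
8. Assess tumor control in a separate experiment, because immunogenicity does not guarantee better survival than blockade alone.

Drop an antigen only when it has failed both the day 30 screen and its individual full-dose retest.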